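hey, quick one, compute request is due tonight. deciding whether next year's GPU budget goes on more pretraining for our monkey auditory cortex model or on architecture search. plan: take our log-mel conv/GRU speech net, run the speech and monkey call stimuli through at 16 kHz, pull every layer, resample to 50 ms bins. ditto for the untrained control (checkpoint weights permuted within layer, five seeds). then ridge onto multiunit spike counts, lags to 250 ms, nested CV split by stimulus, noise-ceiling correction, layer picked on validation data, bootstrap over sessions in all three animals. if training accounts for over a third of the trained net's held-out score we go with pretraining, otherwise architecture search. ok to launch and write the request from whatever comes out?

Your rule credits training with the whole gap between the trained and shuffled nets, so we need to ask what else shuffling changes. It preserves each layer's weight distribution, but separates weights from their matching biases and any stored normalization statistics. It can also change recurrent gain and saturate GRU gates. We could end up with silent or saturated features that predict worse than a healthy untrained net. Five seeds would share that defect, and ridge cannot recover lost information. Picking the best layer helps, since early layers may survive, but the gap could still cross one third artificially.

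Sampling at 16 kHz removes everything above 8 kHz, where monkeys hear and their calls can carry energy. That limits our conclusion to this input band, but both nets get identical input, so it doesn't itself handicap the control. The 50 ms bins are likewise shared. A common noise ceiling cancels from each site's ratio, while splitting by stimulus and choosing layers on validation data address the obvious leakage.

Then we have the jump from score to budget. Even a clean gap measures what training has already bought, whereas the request concerns what more would buy. A net could owe half its score to training and have plateaued long ago. Another could show a small gap, because random features already capture much of the spectrogram, yet still be improving. Further speech training might even move it away from monkey cortex.

Launch tonight, but with two changes, because I am fairly confident the automatic rule risks misdirecting the budget, though unsure how much shuffling hurts this particular net. First, use a freshly initialized control with any normalization statistics recomputed on training audio. Second, run a few earlier checkpoints through the same pipeline and favor pretraining only if neural prediction is still rising late in training. If those results aren't available by the deadline, write the allocation as conditional on that comparison.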